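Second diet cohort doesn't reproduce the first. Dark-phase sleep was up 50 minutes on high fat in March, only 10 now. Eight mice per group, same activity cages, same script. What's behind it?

My best bet is sampling noise. If the between-mouse SD is 40 minutes, each cohort's estimate carries roughly ±40 minutes of uncertainty, so 50 and 10 are compatible. Fit both cohorts together and examine the diet-by-cohort interaction and its confidence interval.

If your cages use beam breaks, though, neither number reliably measures sleep. Beam scoring can miss obese mice's extra sleep, even with cutoffs from 20 to 50 seconds.

Compare activity counts and see which group moved:

- If the high-fat mice changed, compare weight gain, age, weeks on diet and diet lot.
- If the controls changed, check room temperature, stray light at night and acclimation time.
- If one or two mice drive it, inspect their raw traces for sensor faults.

Report both cohorts' beam data as locomotor activity, and use EEG/EMG for sleep. Detecting a 30-minute effect at that SD takes about 29 mice per group, so consider adding pre-diet baselines to reduce the noise.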